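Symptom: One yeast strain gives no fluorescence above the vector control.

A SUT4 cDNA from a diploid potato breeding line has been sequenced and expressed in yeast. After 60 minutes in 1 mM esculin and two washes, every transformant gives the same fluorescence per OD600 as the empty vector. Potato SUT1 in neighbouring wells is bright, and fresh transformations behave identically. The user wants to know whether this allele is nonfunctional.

Remedy: Raise esculin to 8 mM at pH 5 before judging the allele. At 1 mM, a functional low-affinity transporter can carry too little to register at all, even while high-affinity SUT1 performs well. Treat empty-vector cells identically, since background may also rise. Confirm that 20 mM sucrose reduces uptake more than glucose or sorbitol does; partial inhibition is normal. Success varies between laboratories, so verify the concentration with a 1, 2, 4 and 8 mM series. A persistent negative calls for a radiolabelled sucrose assay.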